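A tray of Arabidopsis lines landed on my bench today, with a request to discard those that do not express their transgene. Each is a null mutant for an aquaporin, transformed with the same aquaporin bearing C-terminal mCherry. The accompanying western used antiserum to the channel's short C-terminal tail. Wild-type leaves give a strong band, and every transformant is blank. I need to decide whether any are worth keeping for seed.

I will keep them all for now, because nothing shows that this antiserum can see the fusion. The tail is complete, but its end is now joined to mCherry. If the dominant antibodies need that end free, even fully denatured protein will give no signal. I cannot tell how likely that is, so I will reprobe with anti-mCherry, alongside wild type, and look for a band about 27 kDa above the native position. Lines with that band express the fusion, whatever the antiserum shows. The rest remain unconfirmed.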